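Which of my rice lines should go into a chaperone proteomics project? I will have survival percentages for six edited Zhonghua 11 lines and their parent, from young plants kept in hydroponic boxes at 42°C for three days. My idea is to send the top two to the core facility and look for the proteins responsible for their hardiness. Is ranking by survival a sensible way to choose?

A single ranking mixes resistance to heat with resistance to drying. These seedlings lose shoot water even while standing in solution, so the parent does better in saturated air, where a water-saving line loses some of its edge. Rank every line at both 65% and 100% relative humidity, extending the heat if survival approaches 100%. Track leaf relative water content over the first 36 hours too. Set aside lines whose benefit comes with wetter leaves and fades in humid air, and send the facility the two that still beat the parent most clearly at saturation.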